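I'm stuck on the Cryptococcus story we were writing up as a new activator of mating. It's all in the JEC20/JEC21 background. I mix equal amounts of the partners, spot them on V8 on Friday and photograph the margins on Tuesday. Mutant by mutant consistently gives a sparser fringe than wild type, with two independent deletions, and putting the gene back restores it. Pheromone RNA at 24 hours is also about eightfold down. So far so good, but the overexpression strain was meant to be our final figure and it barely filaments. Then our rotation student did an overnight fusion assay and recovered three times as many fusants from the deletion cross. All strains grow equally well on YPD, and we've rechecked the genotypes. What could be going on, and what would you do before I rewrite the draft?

My best bet is that the gene restrains mating. More fusants without it and fewer filaments with extra copies both point that way. A cross lacking a repressor can filament early yet leave a thin late fringe, with pheromone already falling by 24 hours. Complementation ties that phenotype to the gene but doesn't establish its direction. This reversal may not hold everywhere, so check it as below. Alternatively, the gene could inhibit fusion but support later hyphal growth. Less likely, both too much and too little protein disrupt signalling.

1. Start wild-type, deletion, complemented and overexpression crosses on Monday, on one V8 batch, in the dark at room temperature. Alongside spots, spread matched dilutions on V8-coated slides, kept humid, so interior cells are separated. Include each parent alone, since derepressed mutants can self-filament. Photograph at about 8, 12, 18 and 24 hours, then daily, scoring first filaments and interior filaments per microcolony, with edges recorded separately. Earlier onset and more interior filaments indicate a repressor.
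2. Measure pheromone RNA at 0, 3, 6, 9, 12 and 24 hours. An earlier peak supports a repressor, whereas a consistently low curve argues for a positive role in expression.
3. Repeat the fusion assay at 4, 8 and 16 hours in triplicate, normalising to viable parents. Early samples limit inflation from fusants dividing.
4. If the deletion fuses well but is never ahead in filamentation, bypass fusion by selecting diploids at 37°C and comparing their filamentation at room temperature. If dosage remains suspect, try a weaker overexpressor.

Hold off on calling it an activator until you have the time course. Don't rely on basidia or spore chains, whose timing can stay normal despite earlier filaments.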